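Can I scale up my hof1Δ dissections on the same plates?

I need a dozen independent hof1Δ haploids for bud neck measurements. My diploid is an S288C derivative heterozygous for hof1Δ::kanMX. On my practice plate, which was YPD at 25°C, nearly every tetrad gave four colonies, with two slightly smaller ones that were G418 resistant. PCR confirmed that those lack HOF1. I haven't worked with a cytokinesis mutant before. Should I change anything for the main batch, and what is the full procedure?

Carry on with YPD at 25°C. The medium becomes a concern when mutant spores go missing, as happens with hof1Δ in W303. Those spores die on YPD at 25°C, although most grow on synthetic glucose plates. Your tetrads give four survivors, two of them confirmed mutants, so your strain already recovers well and a different medium has nothing to rescue.

1. Check that the sporulation culture still contains plenty of four-spored asci, and let your YPD plates dry until there is no surface moisture.
2. Digest a small sample with Zymolyase, using the same concentration and time as in your practice run. Dilute it gently and put it on ice. Avoid vortexing, which breaks up the tetrads.
3. Run a drop along one side of a nonselective YPD plate, let it soak in, and move the four spores of each tetrad to separate grid positions. Each complete tetrad supplies two mutants, so about fifteen tetrads will let you take all twelve from different meioses, with some to spare.
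4. Incubate at 25°C. Start looking after three days, and wait until the smaller colonies are large enough to pick.
5. Photograph the plates and patch the colonies onto a YPD master plate. Once it has grown, replica plate onto YPD with G418 and test mating types, all at 25°C.
6. Confirm that resistance segregates 2:2. Divide the number of mutant colonies by the number of wild-type colonies, which should give a value near one.
7. Choose mutants of typical size from complete tetrads, and verify the deletion by PCR as you did before.
8. Grow them in liquid YPD at 25°C and freeze them promptly in 15% glycerol at −80°C. Save a few wild-type sisters too, and grow them alongside the mutants as controls for your bud neck measurements.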